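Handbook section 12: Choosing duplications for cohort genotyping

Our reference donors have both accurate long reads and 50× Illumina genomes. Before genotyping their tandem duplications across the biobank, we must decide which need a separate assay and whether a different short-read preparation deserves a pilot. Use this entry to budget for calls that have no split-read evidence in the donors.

1. Assemble each duplicated allele accurately from long reads, since consensus mistakes distort both measurements below.
2. Calculate the fraction of read-length breakpoint windows that align better once the reference carries the duplication. Missing evidence alone cannot establish that a junction matches the reference.
3. Count real reads crossing that allele's junction flawlessly, because ordinary depth hides shortages. Compare with supported duplications.
4. Budget another assay for fractions below 0.3, which indicate uninformative junctions.
5. Consider the pilot for fractions of at least 0.5 with under five flawless reads. Expect many such poorly sequenced junctions, although rescue is not guaranteed.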